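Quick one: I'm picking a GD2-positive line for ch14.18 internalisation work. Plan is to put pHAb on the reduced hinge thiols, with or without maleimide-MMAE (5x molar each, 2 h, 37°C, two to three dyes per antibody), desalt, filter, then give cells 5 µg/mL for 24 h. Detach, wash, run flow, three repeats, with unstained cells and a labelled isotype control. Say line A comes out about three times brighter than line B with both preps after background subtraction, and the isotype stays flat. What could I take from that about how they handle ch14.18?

pHAb is dim at neutral pH and brightens in endosomes and lysosomes, so your signal mainly reports antibody that has reached acidic compartments. The flat isotype argues against nonspecific drinking of medium or Fc-mediated uptake.

Could the labelling have spoiled GD2 binding? The hinge cysteines are far from the binding sites, and two or three dyes is a modest load, so a large loss is unlikely. Both lines also see the same preparation, so a small loss would tend to lower both signals. Getting the same ratio with and without MMAE is further reassurance that the attachments aren't driving the difference.

A 24 h reading combines how much antibody binds, how quickly it enters and how long it stays. Line A could therefore simply have more GD2, without internalising each bound antibody any faster.

You could conclude that both lines take up ch14.18 specifically, that A accumulates roughly three times as much in acidic compartments, and that adding MMAE preserves this difference. I'd pick line A.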